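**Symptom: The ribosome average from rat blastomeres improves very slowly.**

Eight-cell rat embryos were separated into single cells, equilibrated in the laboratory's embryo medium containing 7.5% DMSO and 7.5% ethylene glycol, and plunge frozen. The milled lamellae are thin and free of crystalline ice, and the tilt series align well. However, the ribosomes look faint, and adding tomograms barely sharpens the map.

**Likely cause:** A whole-embryo dose gives single cells surplus cryoprotectant, which weakens contrast and particle alignment. Ice inspection cannot detect a surplus.

**Remedy:** Titrate downward. Isolated 6/8-cell mouse blastomeres vitrify reliably in 2.33% each of DMSO and ethylene glycol, about a third of your dose, but incompletely in 1.75% of each. These values are unconfirmed for rat, so freeze well-spaced cells at 1.75%, 2.33% and 3.5% of each, extending the range if necessary. Keep the lowest dose that consistently gives vitreous lamellae, and check contrast at matched thickness and defocus.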